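Fly neurons given the death gene hid can be almost gone in adults, yet leave about half their material in place while neighbouring dendrites are growing. The remnants possibly still provide contact cues, making the removal seem to matter less than it does.

I also read about Hoxa3-Cre, a mouse line said to mark hindbrain segments five and six. It skips the back of six, so neurons born there get assigned elsewhere. In both cases, presumed completeness hides survivors, and a population gets too little credit.

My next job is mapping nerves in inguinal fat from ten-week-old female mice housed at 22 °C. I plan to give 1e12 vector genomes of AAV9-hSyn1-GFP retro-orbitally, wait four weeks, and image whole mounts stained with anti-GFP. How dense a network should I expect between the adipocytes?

I too am taking a tool's reach on trust, and anything beyond that reach will look absent. My promoter corresponds to the fly driver or the Cre line, and dark axons to their escapers. I could see just a few fibres and call the depot poorly innervated.

Here hSyn1 can miss both tyrosine hydroxylase (TH) and CGRP axons, although most local nerves contain synapsin, and anti-GFP won't recover them. The cause is unknown, so I can't assume that starting earlier would help as it does in flies. Changing the tool, as in the hindbrain, is better supported.

I'll use AAV9-EF1α at the same dose and interval. It labels both classes with less background than CAG, and counterstains will identify the fibres. Since other labs' findings vary, I'll first check what fraction of TH and CGRP axons carries GFP in bundles, around vessels and between adipocytes.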